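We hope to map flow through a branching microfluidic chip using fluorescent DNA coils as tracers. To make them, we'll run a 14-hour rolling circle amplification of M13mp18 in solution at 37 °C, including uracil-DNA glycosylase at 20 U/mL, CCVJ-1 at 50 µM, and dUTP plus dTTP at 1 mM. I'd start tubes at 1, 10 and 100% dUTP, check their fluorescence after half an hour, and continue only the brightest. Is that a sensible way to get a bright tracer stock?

That check would have you discard the tube you want. Under your conditions, larger dUTP shares give more light up to around the 100-minute mark, but shares below 2% deliver more after a long synthesis.

Let all three tubes run for 14 hours before comparing them, and add a fourth with dTTP alone to verify that labeling exceeds background. If you can carry only one through, ignore the half-hour ranking and make your tracers from the 1% tube, containing 10 µM dUTP and 990 µM dTTP.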